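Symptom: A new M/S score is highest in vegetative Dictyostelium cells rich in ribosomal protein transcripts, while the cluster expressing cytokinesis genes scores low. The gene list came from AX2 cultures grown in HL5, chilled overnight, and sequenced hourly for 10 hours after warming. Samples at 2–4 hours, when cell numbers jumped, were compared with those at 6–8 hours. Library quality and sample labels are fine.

Likely cause: The contrast has reversed the signature. Transcripts peak before visible division, and G2 growth genes are already peaking at 3 hours. The M/S markers of unperturbed cells mostly peak at 5–7 hours, ahead of the second division.

Fix: Rebuild the list from 5–7 hours against 3 hours, omitting 0–2 hours. Shifting to 1 hour will not help, because few normal M/S markers rise then, despite its mitotic annotations.

1. Convert each well-detected gene to percentages of its summed normalized expression. Bin it by peak hour if its maximum exceeds its median by more than 1.5 median absolute deviations.
2. Settle the windows by hypergeometric tests of these bins against the cytokinesis and growth cluster markers (AUC above 0.8), using genes measured in both datasets as background.
3. Retain genes that peak in the M/S window and significantly exceed the reference.

Confirm: The score should climb before the second division and then drop, without ribosomal genes dominating. Evidence for these hours is limited, so check against a PCNA reporter if possible.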